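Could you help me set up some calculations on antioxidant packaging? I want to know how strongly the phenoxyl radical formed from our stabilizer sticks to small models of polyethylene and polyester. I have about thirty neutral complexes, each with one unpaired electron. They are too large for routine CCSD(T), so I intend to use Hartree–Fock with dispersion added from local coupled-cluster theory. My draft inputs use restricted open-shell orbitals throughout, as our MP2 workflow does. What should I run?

Your scheme is HFLD, and I would change where its Hartree–Fock term comes from. Only the dispersion calculation demands a restricted determinant. For the reference energy, start with unrestricted Hartree–Fock (UHF). Its poor behavior in MP2 does not predict its behavior here, and going restricted from the outset offers no general benefit. UHF tends to be more accurate for aromatic radical cations with water and comparable on average for other radicals. I cannot promise a gain for yours, so the plan includes checks.

1. Run UHF for each complex, then for the radical and polymer model separately, with ghost functions on the absent partner. Subtract both fragment energies from that of the complex.

2. Generate quasi-restricted orbitals (QROs) from the UHF solution and obtain the HFLD dispersion. Add it to the UHF difference from step 1, leaving the QRO reference energies out of the sum.

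3. Look at ⟨S²⟩ for the isolated radical as well as every complex. Take this seriously, because phenoxyl radicals can be heavily contaminated. If you find values more than about 0.2 above 0.75, also assemble totals from QRO and restricted open-shell energies. With strong contamination these can beat UHF by a kcal/mol or more. The 0.2 is a rough alarm, so let the next step decide.

4. Run DLPNO-CCSD(T) on a representative complex, preferably one where the totals diverge, and see which agrees best.

5. Request a local energy decomposition of that run. A large nondispersive correlation contribution means HFLD may seriously underbind whichever reference you pick, and you should use the full method instead.

For screening, NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f) costs only a few tenths of a kcal/mol, although gaps between binding arrangements suffer more. Refine close contenders with TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation, checking that the virtual orbitals still localize. Do not extrapolate the pair natural orbital space.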